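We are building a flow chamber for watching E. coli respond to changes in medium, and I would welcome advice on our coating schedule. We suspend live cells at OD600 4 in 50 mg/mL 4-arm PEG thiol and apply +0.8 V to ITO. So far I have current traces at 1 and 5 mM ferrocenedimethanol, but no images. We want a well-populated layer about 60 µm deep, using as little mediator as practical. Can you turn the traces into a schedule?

Your traces arise as the electrode oxidizes ferrocenedimethanol. Some of that oxidant crosslinks PEG thiols, but the bacteria probably reduce some too, sending it back to carry more current without building anything. When delivery barely exceeds this consumption, extra time adds little gel. A schedule based on equal charge would therefore probably leave your 1 mM electrodes nearly bare. Settle the concentration first, as follows.

1. Label about 0.1% of the PEG with a fluorophore that contrasts with your cells, since cell positions cannot show empty gel.
2. Fix the interval between loading and applying the potential. Settling can multiply the number of trapped cells without altering thickness.
3. Make a reference at 5 mM and +0.8 V for 60 s. It should land near your target.
4. With cells present, test 0.5, 1, 2, 3 and 5 mM at several durations from 10 to 120 s. Rinse, then measure thickness and cell number in confocal stacks.
5. Calculate Q = ∫I dt and plot both measurements against it, keeping concentrations separate. Compare runs of equal charge using mean current density, Q/(area × time), which reflects how quickly oxidant was delivered.
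6. Where charge climbs but the layer stays thin, raise the concentration. Expect little gel below about 2 mM and marginal capture at 2 mM. If the same mixture gels with similarly sized inert beads replacing the bacteria, the cells are the likely cause.
7. Pick a concentration comfortably above your threshold, then tune time. At 5 mM, thickness grows roughly with the square root of time and seldom exceeds 100 µm.

Extra voltage is unlikely to substitute for mediator, and diluting the cells to OD600 1 is no safeguard. Diversion by cells has not been measured directly, and the threshold rests on one formulation and runs of up to two minutes. Repeat the calibration if you change organism, mediator or electrode.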